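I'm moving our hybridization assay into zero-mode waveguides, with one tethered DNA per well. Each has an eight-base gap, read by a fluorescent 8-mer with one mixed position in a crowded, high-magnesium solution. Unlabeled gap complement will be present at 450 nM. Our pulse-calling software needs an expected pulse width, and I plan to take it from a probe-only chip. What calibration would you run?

Calibrate with competitor too. In such gaps and buffers, an excess of matched competitor can markedly shorten measured dwells without a designed toehold, so probe-only pulses could be too long a guide. Evidence is limited and results differ between labs, so check in your waveguides.

Measure pulse widths and total bound time with probe alone, then titrate matched and single-mismatch competitors separately, including 450 nM. If widths hold while binding drops, keep your probe-only setting. If they shrink, give the software the width measured at 450 nM matched competitor.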